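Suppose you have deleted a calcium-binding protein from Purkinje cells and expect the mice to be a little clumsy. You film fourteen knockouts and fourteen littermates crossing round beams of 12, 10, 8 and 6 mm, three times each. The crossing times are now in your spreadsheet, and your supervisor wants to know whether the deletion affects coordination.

Most of you would compare mean times first. But an impaired mouse can sometimes crawl as fast as its littermate walks. So begin with the videos, blind to genotype. Label every trial a walk (belly clear, paws on top), a crawl (belly dragging or sides clasped) or a failure (fall, jump or rescue). Divide each mouse's walks by all its attempts. Compare that fraction at each diameter, then times and slips by style. Labs get mixed results, so check whether your crawls are slower on the same beam, and examine every width: only the middle ones, or only the thinnest, may separate the groups.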